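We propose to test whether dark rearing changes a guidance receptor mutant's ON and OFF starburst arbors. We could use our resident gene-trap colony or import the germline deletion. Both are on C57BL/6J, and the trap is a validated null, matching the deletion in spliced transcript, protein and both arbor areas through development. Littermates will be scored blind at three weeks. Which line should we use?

Strain differences would be the usual worry in choosing, but these lines share a background.

More relevant is that a trap leaves coding sequence behind, and partial disabling can conceal a requirement. Shortening one yeast proteasome docking tail by a single residue hides its contribution, possibly because the rest still binds. Similarly, the Sema6a LacZ trap apparently retains enough activity to spare OFF cells that need the gene.

Such concealment requires the trap to supply something that a deletion doesn't. Yours is validated against the deletion, molecularly and in both cell types, for your readout and background. A trap meeting that standard needs no replacement. Use the resident colony and run the rearing comparison as proposed.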